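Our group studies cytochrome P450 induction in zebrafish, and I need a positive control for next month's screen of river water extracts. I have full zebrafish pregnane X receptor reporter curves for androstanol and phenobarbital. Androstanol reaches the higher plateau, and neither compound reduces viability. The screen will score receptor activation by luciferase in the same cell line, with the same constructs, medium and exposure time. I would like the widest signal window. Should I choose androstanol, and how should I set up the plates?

Use androstanol, at a concentration just onto the plateau of your existing curve.

Choosing by reporter maximum becomes unreliable when the aim is to predict enzyme induction in primary hepatocytes. There, millimolar phenobarbital can outperform androstanol, possibly because liver cells clear the steroid. Your screen uses the very cells, conditions and readout that produced your curves, so the ranking applies directly.

1. Fit the androstanol data to signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). Here C is concentration, EC50 is the concentration giving half the maximal response, and n is the Hill slope.

2. Calculate the concentration giving 95% of the response as EC50 × 19^(1/n). Choose a nearby concentration that you have already found to be soluble and harmless to the cells. Working near the plateau makes small pipetting errors less important.

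3. Prepare one stock and freeze it in single-use aliquots. Keep the final solvent concentration identical in control and extract wells.

4. Distribute at least eight androstanol wells and eight vehicle wells across each plate. Include an extraction blank, and test each extract at several dilutions in replicate.

5. Expose and read the cells under your established conditions. Apply your usual normalization, then express each response relative to the vehicle mean on that plate.

6. Calculate Z′ = 1 − 3 × (positive control standard deviation + vehicle standard deviation)/(positive control mean − vehicle mean). A value of at least 0.5 is a common acceptance target. Confirm that you can meet it on a trial plate before using your extracts.

7. Report each extract as 100 × (extract signal − vehicle mean)/(androstanol mean − vehicle mean). Check viability alongside it, since damaged cells can conceal activation.

8. Retest active extracts with full dilution series, and describe confirmed hits as activators of the zebrafish receptor in this reporter assay.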